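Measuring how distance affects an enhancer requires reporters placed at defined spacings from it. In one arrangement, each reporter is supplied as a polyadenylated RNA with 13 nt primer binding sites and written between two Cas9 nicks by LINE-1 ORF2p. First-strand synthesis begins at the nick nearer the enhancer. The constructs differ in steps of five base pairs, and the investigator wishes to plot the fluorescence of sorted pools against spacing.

Spacing is customarily read from the construct map, but here about half the enhancer-side junctions may differ from it, even with the far junction almost flawless. ORF2p's affinity for poly(A) and tolerance of mismatches apparently let it initiate on the tail, adding tens of bases that survive sorting. Rebuild with both sites near 30 nt, where roughly four in five first-strand junctions may be correct at comparable efficiency. Sites of 50 nt can depress insertion. Because these estimates are provisional, measure the indel-free share at each end before plotting anything.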